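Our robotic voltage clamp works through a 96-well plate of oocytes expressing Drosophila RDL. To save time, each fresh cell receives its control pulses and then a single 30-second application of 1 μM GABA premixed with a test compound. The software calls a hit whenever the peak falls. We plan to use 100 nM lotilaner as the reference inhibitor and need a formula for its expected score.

A score based on that single peak would reject your reference inhibitor, and might label it an enhancer.

The hit rule assumes that relative current is R = 1 − b, where b is the fraction blocked. Slow binding keeps b small, but can never make R exceed 1. An allosteric drug can also increase current through unblocked receptors by a factor g, giving R = g(1 − b). When lotilaner first arrives with low GABA, enhancement wins and R is about 1.3. Only subsequent peaks fall, to about 0.7. Averaging the first two would suggest no effect.

It follows that the robot must score successive pulses separately. With GABA at EC10 or below, program five 30-second controls and two to five co-applications, one per minute. For each peak and end current, calculate 100 × test / matching final control. Include fipronil, which inhibits immediately, and the pure inactive enantiomer, which should stay within about 10% of control. Measure potency in separate, preincubated cells.

Evidence for the overshoot is narrow, so check each new compound for it.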